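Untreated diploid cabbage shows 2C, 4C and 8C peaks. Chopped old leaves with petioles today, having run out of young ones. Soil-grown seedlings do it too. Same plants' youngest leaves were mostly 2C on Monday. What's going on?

This is almost certainly normal endoreduplication. As cabbage cells mature, many copy their DNA without dividing, so old leaves and especially petioles give 4C and 8C peaks. Monday's readings show that the plants are diploid, and the soil-grown seedlings argue against a culture effect.

For the next run:

1. Wait for new leaves and chop only the blade, avoiding the midrib and petiole. Running an old petiole separately from the same plant will confirm the explanation.
2. If you can't wait, use blade tissue between the veins and score the lowest peak against a known diploid, even if it isn't the tallest.
3. When screening treated plants, match leaf age to the controls. A solid tetraploid lacks the diploid 2C peak, so check that your threshold isn't hiding it.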